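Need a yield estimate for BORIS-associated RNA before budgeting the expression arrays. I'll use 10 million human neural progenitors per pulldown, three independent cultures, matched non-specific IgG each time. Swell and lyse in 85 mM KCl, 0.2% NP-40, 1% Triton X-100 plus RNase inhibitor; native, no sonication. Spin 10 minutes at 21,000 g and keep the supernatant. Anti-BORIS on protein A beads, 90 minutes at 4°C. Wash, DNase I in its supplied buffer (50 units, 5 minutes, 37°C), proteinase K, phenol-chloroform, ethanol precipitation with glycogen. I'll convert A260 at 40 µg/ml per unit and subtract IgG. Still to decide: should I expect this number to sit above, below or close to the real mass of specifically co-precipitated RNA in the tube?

A260 counts everything that absorbs at that wavelength, so the question is whether anything other than RNA will be more abundant in the BORIS tube than in the IgG tube.

DNA is the obvious candidate. BORIS binds DNA, and any that came down with it would escape the IgG subtraction and be read as RNA. For that to matter, a fair amount of chromatin would have to be soluble and then survive digestion. This lysis uses modest salt and non-ionic detergents, with no sonication, so genomic DNA stays long and pellets with the nuclei at 21,000 g before the antibody is added. Whatever little reaches the washed beads then meets 50 units of DNase I in its proper buffer. That is roughly enough for tens of micrograms even in five minutes, and the smallest digestion products precipitate poorly. Residual DNA should be a negligible share of the mass.

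Proteinase K and extraction remove the antibody and other proteins. Glycogen absorbs very little and is present in both tubes. Traces of phenol do absorb, but both samples get the same extraction and ethanol precipitation, so carryover should add scatter without favouring either. RNA that sticks to beads or immunoglobulin is what the matched IgG subtracts. Recovery losses don't bias the estimate, because I am asking about what ends up in the tube.

The factor of 40 µg/ml per unit is appropriate for mixed cellular RNA. I'll resuspend in a small volume to keep the readings useful: 100 ng in 10 µl, for example, gives an A260 of 0.25 at a 1 cm equivalent path. The three cultures will show how much the yield varies.

I should expect the IgG-subtracted figure to sit close to the real mass of specifically co-precipitated RNA, and close enough to budget the arrays on.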